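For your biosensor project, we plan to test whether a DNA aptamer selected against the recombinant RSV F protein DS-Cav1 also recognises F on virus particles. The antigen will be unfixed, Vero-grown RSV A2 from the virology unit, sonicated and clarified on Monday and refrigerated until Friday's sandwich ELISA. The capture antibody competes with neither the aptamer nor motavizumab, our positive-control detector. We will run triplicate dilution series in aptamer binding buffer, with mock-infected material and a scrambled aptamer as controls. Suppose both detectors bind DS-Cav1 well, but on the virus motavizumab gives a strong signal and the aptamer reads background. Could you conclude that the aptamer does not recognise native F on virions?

Let's start with what the motavizumab signal tells us: the well contains captured F displaying antigenic site II. That site is present in both prefusion and postfusion F. DS-Cav1, however, is engineered to stay prefusion, so an aptamer selected against it may well need a surface that disappears when F refolds.

Wild-type F has no such stabilisation and flips irreversibly to the postfusion form. Virus preparations already contain a mixture, and sonication followed by four days in the refrigerator gives it ample opportunity to convert further. We cannot say how much prefusion F will remain on Friday, but it could be little. A perfectly good prefusion-specific aptamer would then bind DS-Cav1 and read background on the virus, while motavizumab bound both strongly. That is exactly the proposed result.

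Do the other explanations hold up? Too little total F is unlikely given the strong antibody signal, and blocking by the capture antibody is excluded by the lack of competition. Binding to DS-Cav1 shows that the aptamer folds and is detected in this buffer. Mock material and the scrambled sequence expose false positives, but say nothing about whether the target conformation survived. The aptamer might really fail on virions, perhaps because it binds the recombinant trimerisation domain or tags, or because its site is inaccessible near the membrane. Our present controls cannot separate that from loss of prefusion F.

So we could not draw that conclusion, because the risk of a false negative from converted antigen is substantial. We should use freshly harvested, gently clarified virus without sonication, and add a prefusion-specific detector such as D25 in parallel wells, choosing one compatible with the capture antibody. If that detector is strong while the aptamer stays at background, we have good evidence that the aptamer misses native prefusion F in this assay. If both are weak, the preparation has not tested the question.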